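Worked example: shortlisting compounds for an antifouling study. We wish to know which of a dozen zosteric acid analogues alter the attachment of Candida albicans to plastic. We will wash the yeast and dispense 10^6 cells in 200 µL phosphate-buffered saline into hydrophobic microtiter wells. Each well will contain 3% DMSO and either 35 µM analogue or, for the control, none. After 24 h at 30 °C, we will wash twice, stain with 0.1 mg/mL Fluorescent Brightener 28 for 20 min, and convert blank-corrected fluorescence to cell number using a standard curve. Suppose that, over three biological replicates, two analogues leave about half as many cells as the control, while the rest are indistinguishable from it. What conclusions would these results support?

I'll follow one yeast cell. It is washed out of its medium, lands in buffer, and settles onto the plastic over the first hour or so. With no carbon or nitrogen supply, it may finish a bud, but then it lives on its reserves. At 30 °C it should stay alive and mostly in yeast form for the day. When the washes arrive, it either holds on or is swept away, and the brightener then binds chitin in its wall. So I am measuring retention of resting cells, with little contribution from growth, which suits a question about attachment.

The cell also sits in 3% DMSO throughout, which could alter its membrane or stickiness somewhat. But the control cell experiences exactly the same thing, as do cells given the ten inactive analogues. To explain a halving, the solvent would have to act very differently with just those two compounds, and that would still be a compound-dependent effect. I don't see it undermining the comparison.

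Could the cell stay attached but stain less? It would need to lose about half its dye binding, and a nongrowing cell is unlikely to dismantle that much chitin. Wall stress more often increases it. Optical interference is also unlikely to be large, since the analogues start at only 35 µM and are washed out before staining.

I would conclude that the two analogues reduce C. albicans retention on this plastic by about half under these conditions, and shortlist them. The other ten show no detectable effect at 35 µM, though they might at other doses. The results don't establish a mechanism, a nontoxic action or activity against growing biofilms, so I would take the two hits on to dose-response and viability tests, a look under the microscope, and an assay in growth medium.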